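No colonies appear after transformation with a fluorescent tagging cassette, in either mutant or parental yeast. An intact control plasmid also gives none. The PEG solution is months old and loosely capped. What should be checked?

Replace the PEG first. A loose cap lets water evaporate, and the higher concentration can sharply reduce transformation. Make fresh 50% (w/v) PEG 3350, or PEG 4000 if your protocol specifies it, and store it in tightly sealed aliquots. Since the plasmid also failed in both strains, the cassette isn't the first suspect.

Next, check selection. Confirm that the plates match each marker, and streak a strain known to carry it. For antibiotic markers, allow three to four hours of recovery in rich medium, or overnight for fission yeast.

Then consider the carrier DNA and cells. Boil the carrier for five minutes and chill it on ice, and harvest cells in log phase at an OD600 of about 0.5 to 0.8. For budding yeast, a standard mix is 240 µL PEG, 36 µL 1 M lithium acetate, 50 µL carrier at 2 mg/mL and 34 µL DNA in water, with 40 minutes at 42°C.

To separate these in one round, transform the parent with 100 ng of plasmid using old and fresh PEG, and also plate a dilution without selection. Colonies with fresh PEG alone confirm the diagnosis. No growth without selection means the cells died, so check the bath temperature. If cells survive but neither transforms, borrow working reagents and plasmid, or try electroporation.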